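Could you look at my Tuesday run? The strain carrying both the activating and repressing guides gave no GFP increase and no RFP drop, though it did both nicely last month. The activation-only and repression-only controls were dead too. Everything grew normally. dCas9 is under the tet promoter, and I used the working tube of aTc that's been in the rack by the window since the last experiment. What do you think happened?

Your aTc has most likely degraded. It is light sensitive, and weeks by a window could easily inactivate it. Without inducer you get almost no dCas9, which explains why activation and repression failed together in all three strains while growth stayed normal.

Make a fresh stock from powder, or use a frozen aliquot kept in the dark. Run your dual-guide strain with fresh aTc, the old tube and no inducer, using last month's concentration and timing (100 to 200 ng/mL is a typical full induction). Include an off-target guide as your baseline and shield the cultures from light. If fresh aTc restores both responses and the old tube looks uninduced, you have your answer and can repeat Tuesday's run.

If fresh aTc also fails, try it on any tet-driven fluorescent reporter you have. No signal there points to the new stock or the dilution. A good signal points to the dCas9 plasmid, especially if all three strains came from one recent transformation or parent culture. In that case, restreak last month's glycerol stocks with the right antibiotics, and sequence the plasmid if they fail too.

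From now on, keep small aliquots in 50% ethanol at −20 °C, wrapped in foil, and add aTc to the medium on the day you use it.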